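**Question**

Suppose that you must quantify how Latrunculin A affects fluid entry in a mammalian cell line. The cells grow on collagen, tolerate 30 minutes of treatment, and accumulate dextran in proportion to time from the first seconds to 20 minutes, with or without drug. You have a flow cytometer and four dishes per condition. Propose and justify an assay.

**Model answer**

Estimating entry from accumulated tracer is risky when appreciable tracer leaves during labelling, since a treatment may change both flows. S2R+ cells expel about 40% of preloaded dextran in 5 minutes, and Latrunculin A inhibits exit as well as entry. They therefore require a 1-minute pulse and separate efflux measurements.

Such loss would bend the uptake curve towards a plateau. Here both curves are straight from the outset, so their slopes report entry and an ordinary pulse is valid. Add dextran for the final 10 minutes of treatment, wash, subtract background, and divide treated by control fluorescence to obtain the relative entry rate.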